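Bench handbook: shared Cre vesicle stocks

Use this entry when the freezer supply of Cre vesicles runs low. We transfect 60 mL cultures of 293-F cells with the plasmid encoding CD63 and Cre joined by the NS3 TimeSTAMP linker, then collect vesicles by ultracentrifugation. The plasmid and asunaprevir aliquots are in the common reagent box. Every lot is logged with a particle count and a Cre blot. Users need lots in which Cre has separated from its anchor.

1. Leave asunaprevir out of production flasks. Cutting is apparently slow enough to allow loading, whereas treated lots stay almost wholly fused after washout.
2. Give one small flask 3 µM drug to mark the uncleaved band.
3. Harvest around 48 hours, purify and freeze, because warming frees nothing further.
4. Judge lots by the 38 kDa Cre band at equal particle counts, since that shows released cargo.
5. Remake weak lots, considering a DnaB mini-intein linker (C1A, S155D) for higher loading.
6. Check new constructs before and after 24 hours at 37 °C, as the evidence is narrow.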